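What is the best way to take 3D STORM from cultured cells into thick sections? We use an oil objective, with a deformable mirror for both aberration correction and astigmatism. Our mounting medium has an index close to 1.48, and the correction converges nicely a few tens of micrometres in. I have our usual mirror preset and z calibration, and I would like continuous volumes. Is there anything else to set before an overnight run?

Yes, you need an astigmatism amplitude for each depth, and it should get larger as you go in. Convergence only tells you about the modes being optimized. Higher-order spherical aberration remains, even at 1.48, and erodes the ellipticity that carries z. Your preset could give you sharp lateral images and a stack of disconnected pancakes. No later recalibration will bring back that axial precision.

Build a lookup table before the run. Take your coverslip plot of x width minus y width against z as the reference. Compute point spread functions for your NA, oil and medium over the depths you need. Refocus each one and cancel only what your mirror corrects, since assuming perfect correction would hide the problem. Then sweep the astigmatism, fit with your normal software and store the best match to the reference.

On the sample, correct first and add the stored value afterwards. Check in a short acquisition that overlapping planes agree after focal-shift correction. Past roughly 50 µm in stained tissue, expect background problems that more astigmatism cannot solve.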